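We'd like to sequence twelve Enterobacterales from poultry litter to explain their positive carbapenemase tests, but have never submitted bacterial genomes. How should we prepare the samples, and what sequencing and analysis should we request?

I'd request Illumina whole genome sequencing on all twelve, with 2 x 150 bp reads at 50x coverage or more, about 300 Mb each. That will identify known carbapenemase genes. If you also want to know whether they share a plasmid, add Nanopore at about 50x with hybrid assembly. Nanopore alone is often quicker, though slightly less dependable for exact alleles.

Restreak each from a single colony twice, watching for swarming Proteus, and confirm the species. Repeat the carbapenemase test on the culture you'll submit, get carbapenem MICs if you haven't already, and freeze it in 15 to 20% glycerol. Picking growth near an ertapenem disk helps guard against plasmid loss.

Many providers will extract from pellets in their inactivation buffer, which is easiest for a first submission. Otherwise, use a genomic DNA column kit with RNase on 1 mL of overnight culture and elute in 10 mM Tris. Typical requirements are 30 to 50 µL at 20 ng/µL by Qubit, with A260/280 near 1.8, but check theirs. For long reads, aim for 1 µg and avoid vortexing.

Ask for raw FASTQ files, assemblies, contamination checks, species, MLST, AMRFinderPlus with point mutations, and plasmid typing with MOB-suite. Add SNP comparison for isolates sharing a sequence type. Expect genomes of roughly 4 to 6.5 Mb, with much larger ones suggesting a mixture.

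If no carbapenemase appears, have them search the raw reads, then look for AmpC or ESBL genes with disrupted porins. AmpC overproduction can give false positive tests, particularly in Enterobacter. Chromosomal class A enzymes, such as SED-1 in Citrobacter sedlakii, may occasionally do so too at the heavy inoculum of carbapenem inactivation tests (mCIM/eCIM). If MICs are low and that's the only β-lactamase found, check read depth for extra gene copies. Convincing carbapenem hydrolysis that remains unexplained is worth sending to a reference lab.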